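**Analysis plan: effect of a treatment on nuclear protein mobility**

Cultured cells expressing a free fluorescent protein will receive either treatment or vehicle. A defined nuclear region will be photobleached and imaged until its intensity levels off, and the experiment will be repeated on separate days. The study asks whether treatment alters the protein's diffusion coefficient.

We will fit all recoveries with a simulation that reproduces the actual bleach schedule and each arm's nuclear geometry. Conventional one-component formulas assume instantaneous bleaching, and a shift in their output need not mean that most molecules changed speed. This dependence on the model is established for EYFP in cultured feline kidney cells. One proposed contributor is a slow pool of a few percent, on which laboratories' results conflict, so each arm will be assessed individually.

The initial model will have one component. Its early and late residuals will be compared across days and against purified protein in viscous solution. Failure to fit that solution will require correcting the acquisition or model.

Where nuclei alone misfit consistently, we will test two components, with starting values of 96% at 50 µm²/s and 4% at 1 µm²/s. Acceptance requires that the misfit be abolished, and will not count as proof of a pool, since hindered diffusion can fit similarly.

The endpoint will be one coefficient by default, or separate comparisons of fast coefficient and slow fraction if two components are accepted.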